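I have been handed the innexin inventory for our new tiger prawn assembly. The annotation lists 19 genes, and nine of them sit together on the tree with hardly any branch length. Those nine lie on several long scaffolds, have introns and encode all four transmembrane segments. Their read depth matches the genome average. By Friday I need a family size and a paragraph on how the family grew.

First I need to find out what larger piece of DNA repeats along with those nine genes. A large endogenous virus carrying one innexin would be annotated as another host gene at every insertion. Introns and intact proteins would not give it away, nor would depth, since every copy really exists.

I'll check the loci against viral and repeat libraries and align their flanks. If similarity runs through neighboring genes, I'll collect BLASTN matches and extend a consensus to both termini, aiming for three supporting loci throughout. That could take hundreds of kilobases. Then I'll annotate it and use protein and profile searches for viral polymerase, capsid and envelope genes.

After mapping it back, I'll divide total nonoverlapping matched length by consensus length and cross-check against half the element-host junction count. An answer near nine would be suggestive, but I must still place each gene inside an element.

My table will separate host, virus-borne and unresolved copies. Only the host copies, once checked for allelism, belong in the paragraph about duplication.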